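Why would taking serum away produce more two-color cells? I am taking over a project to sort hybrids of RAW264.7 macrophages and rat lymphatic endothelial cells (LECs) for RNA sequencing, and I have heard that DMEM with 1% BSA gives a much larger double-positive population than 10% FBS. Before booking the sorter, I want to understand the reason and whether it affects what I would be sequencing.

The increase itself is established for at least one rat line, from under 2% of LECs to roughly 30%. Its cause is unsettled. Some double-positive cells are multinucleated, so fusion is likely, but the suggestion that tumor-like stress drives it remains a hypothesis. Alternatively, starvation might kill LECs and feed their labeled remains to macrophages. I could then be sequencing phagocytes.

Staying in serum would leave me little to sort. I will plate macrophages and LECs at 1:2.5 overnight in 5% FBS, rinse three times with DPBS, and give five days of serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA.

My first plate will cover both media and include LECs alone. With Hoechst and a viability dye, I will tally live LECs and double-positive cells, then inspect 50–100 candidates beside starved LECs. Punctate LEC label, or a rise in percentage alone, means counting only confirmed hybrids and trying milder starvation. If candidates are more numerous and mostly show shared cytoplasmic labels with multiple intact nuclei, I will book the sort using BSA cultures.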